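A cell biologist would assume that HepG2 liver cancer cells make the widespread enzyme NSD1. They have almost none of its RNA, so changes after a knockdown are probably noise or off-target effects.

Likewise, E. coli K-12 seems an empty host for attaching foreign sugar chains to proteins, yet its leftover surface-sugar genes can obstruct the process. Both stocks have peculiarities that get charged to the experiment.

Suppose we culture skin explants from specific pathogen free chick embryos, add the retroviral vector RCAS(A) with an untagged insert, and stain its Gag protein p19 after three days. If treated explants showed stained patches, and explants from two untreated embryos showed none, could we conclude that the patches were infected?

Here too a standard stock is presumed blank, so anything it supplies will be credited to the treatment.

| Stock | Unchecked feature | Misreading |
|---|---|---|
| HepG2 | Missing enzyme | False targets |
| K-12 | Leftover genes | Poor foreign pathway |
| Chick | Inherited proviruses | False infection |

We could not. In embryonic heads, inherited proviruses commonly make Gag in clone-like patches, despite certification, and flockmates differ. Two negative embryos therefore cannot vouch for a third. Cultured skin may do the same, which staining explants from many untreated embryos would test.

Map infection by the envelope protein gp85, since the vector's is subgroup A and the inherited ones are E. Use anti-A serum, validated on infected and untreated tissue, or a subgroup-specific gp85 in situ probe.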